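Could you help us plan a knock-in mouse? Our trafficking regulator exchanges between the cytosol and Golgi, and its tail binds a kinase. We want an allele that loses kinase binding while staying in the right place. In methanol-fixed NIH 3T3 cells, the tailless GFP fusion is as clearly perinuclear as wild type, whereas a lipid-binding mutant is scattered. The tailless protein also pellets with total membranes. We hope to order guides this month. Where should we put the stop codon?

Hold the order until you know how much tailless protein reaches the Golgi in living cells. If recruitment is impaired, you won't be able to attribute the mouse's phenotype to kinase binding.

Methanol processing can remove soluble protein, making a small Golgi remnant look like normal localization. It can also abolish real localization, so the scattered mutant offers no assurance. The pellet doesn't help either, because poorly targeted proteins can still sediment with membranes.

**First, collect live images.** Transfect wild type, each candidate truncation, the lipid-binding mutant and plain GFP, aiming for equal, roughly endogenous expression. Stain with BSA-complexed BODIPY TR ceramide at 1 µM for 30 minutes at 37°C, then wash and allow a 30-minute chase. Use a confocal at 37°C, with settings that detect cytosol and keep the Golgi below saturation.

**Second, quantify recruitment.** Select Golgi pixels solely from the ceramide image, initially those above its mean plus five standard deviations. Find cell outlines with the GFP mean. Correct the thresholds if the masks look wrong, then apply them uniformly. Using background-subtracted sums, calculate 100 × Golgi GFP / whole-cell GFP for 20–30 cells per construct across independent transfections. Wild type sets the goal, however small its share, and plain GFP sets the floor.

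**Third, run two checks.** Fix and reimage every construct, because the evidence for processing artifacts is uneven and yours may be unaffected. Then inactivate the endogenous protein and score Golgi structure and secretion separately. A weakly recruited protein may retain enough binding to support one of them.

**Finally, choose the allele.** Place the stop where kinase binding is lost and the live Golgi share matches wild type. If every truncation falls well short, look for point substitutions in the kinase-binding site and test them the same way.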